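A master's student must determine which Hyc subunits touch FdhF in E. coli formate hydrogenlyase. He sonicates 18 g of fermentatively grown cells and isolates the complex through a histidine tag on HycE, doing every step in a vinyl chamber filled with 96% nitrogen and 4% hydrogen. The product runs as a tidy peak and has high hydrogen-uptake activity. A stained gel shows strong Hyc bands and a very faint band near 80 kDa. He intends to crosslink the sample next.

Question 1: Do the peak and the activity show that his sample is ready?

They do not, because the complex can be uniform and active without FdhF. The faint band is the relevant evidence. Purifying under hydrogen protects the cofactors but leaves only traces of this subunit.

Question 2: What should he change?

He should grow the cells as before, then do everything from lysis to crosslinking in air. Replacing sonication would not help, and 1 mM DTT can stay in the buffer. An amine-reactive crosslinker calls for HEPES instead of Tris, with retention checked afterwards. He should pool those fractions of the earlier gel filtration species in which the 80 kDa band accompanies the Hyc subunits, and establish its identity by mass spectrometry.

Question 3: What can he expect to conclude?

FdhF should be substoichiometric and should contact HycB and HycF. These findings apply to air-exposed enzyme, whose [NiFe] site is damaged, so links near that site or the membrane junction are less trustworthy. Whether an anaerobic atmosphere without hydrogen would preserve both activity and FdhF remains unknown.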